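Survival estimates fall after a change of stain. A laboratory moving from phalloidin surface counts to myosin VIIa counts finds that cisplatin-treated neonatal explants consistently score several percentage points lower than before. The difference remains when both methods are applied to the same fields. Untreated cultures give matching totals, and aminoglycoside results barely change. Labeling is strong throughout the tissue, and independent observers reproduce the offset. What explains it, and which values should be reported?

Most likely, phalloidin has been counting the apical remnants of dead cells. Cisplatin can decapitate hair cells, leaving a cuticular plate and bundle at the surface with no body beneath. This is less common with gentamicin, which fits the near agreement after aminoglycosides. Independent observers reproduce the offset because a remnant can look like an intact cell from above.

To confirm this, take confocal stacks at about 0.5 µm steps with phalloidin, myosin VIIa and DAPI, and follow each disputed position downward in orthogonal views, since a projection can place a bundle over a neighboring body. A remnant will have no body beneath it, or only fragments and a condensed nucleus. The less likely alternative is a living cell that has lost myosin VIIa, which would show an intact body and a normal nucleus in the outer hair cell layer. A second marker, such as oncomodulin or prestin at a suitable age, would resolve those cases.

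Report myosin VIIa-positive cells with intact nuclei and bundles as intact survivors, apply that criterion to every group, and state it in the methods. List bodies without bundles separately, as they may be damaged but alive. The older values remain usable if described as counts of apical profiles, but they should not be pooled with the new ones. Avoid a fixed correction factor, because the offset can vary with dose, timing and protective treatment. Where an earlier conclusion rests on a few percentage points or claims full protection, restain and recount any stored specimens.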